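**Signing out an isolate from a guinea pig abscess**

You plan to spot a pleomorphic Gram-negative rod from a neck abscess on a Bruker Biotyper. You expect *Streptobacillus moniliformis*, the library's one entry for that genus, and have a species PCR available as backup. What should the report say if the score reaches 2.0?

**Problem:** With this library, a sister species can reach 2.0 and give a positive PCR, so agreement between them cannot settle the name.

**Local check:** Experience varies among labs, and the error rate isn't established. Sequence 16S from several high scorers and a verified *S. moniliformis* control.

**Action:** Enter "*Streptobacillus* sp." Sequence about 1,480 bases of 16S and build a concatenated *groEL*, *recA* and *gyrB* tree with type strains. Amend the report to *S. moniliformis* only when 16S identity reaches 99.8% and the isolate joins that cluster.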